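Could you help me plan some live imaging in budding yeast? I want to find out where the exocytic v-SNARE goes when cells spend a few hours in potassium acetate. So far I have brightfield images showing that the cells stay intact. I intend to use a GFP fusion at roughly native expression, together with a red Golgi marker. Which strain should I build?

Each image reports only the protein you tagged, and yeast has two exocytic v-SNAREs that look different under these conditions. At low expression in acetate, GFP-Snc1 turns diffuse in nearly every cell, while GFP-Snc2 stays bright on a remodeled trans-Golgi network. Build GFP-Snc2 at its own locus under the SED5 promoter. For the red channel, use the integral membrane protein Drs2 with three C-terminal mCherry copies, because starvation can release peripheral Golgi proteins. Confirm that the two overlap, and compare Snc1 if possible, since evidence across strain backgrounds is lacking.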